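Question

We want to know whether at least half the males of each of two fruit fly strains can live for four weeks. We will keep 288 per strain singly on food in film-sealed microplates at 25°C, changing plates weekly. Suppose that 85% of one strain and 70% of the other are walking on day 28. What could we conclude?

Model answer

Sampling error is the obvious concern, but with 288 flies each, both proportions lie well above half.

A subtler issue is that a single regime can depress one candidate's performance more than another's. Standard buffer, for instance, understates how well caspase-8 can cut gasdermin E, a reaction that prefers mild acid. Weekly changes likewise cost some fly strains lives, probably through condensation, and comparisons of ageing call for changes every 2–3 days rather than larger wells.

That may be happening here, and could explain the gap. But the question concerns a minimum, and accidental deaths can only make it harder to reach. Both strains would have passed despite any such losses. Keep the weekly schedule and, given those counts, conclude that at least half the males of each strain can live four weeks.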